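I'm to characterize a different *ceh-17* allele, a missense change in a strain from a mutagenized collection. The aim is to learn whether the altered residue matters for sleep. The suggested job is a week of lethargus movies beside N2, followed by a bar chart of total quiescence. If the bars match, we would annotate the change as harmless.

A quick "harmless" could be wrong, because matching bars describe whole strains. The *np1* stock IB16 can give ordinary totals in undisturbed lethargus, in artificial dirt at 20°C, although outcrossed *np1* sleeps too little. I can't assume my allele behaves likewise, so I'll check.

First I'll do allele-specific PCR on mutant and control for *fln-2(ot611)*, which IB16 harbors. Then I'll sample every 2 seconds, treating movement under 1% of body size as rest, rest exceeding 6 seconds as sleep, and all other time as motion. I'll test whether sleep bouts grow with the preceding motion bout as they do in N2. That catches *np1* with or without outcrossing. Finding *ot611*, or a flat relationship beneath normal bars, would call for backcrossing.

Why can a real defect vanish from a total? Other inherited variation can suppress it. In IB16 the culprit is unidentified, so even a clean *fln-2* result wouldn't reassure me.

My strain has never been outcrossed. I'll backcross to N2 lacking *ot611* and film both parents beside the new line before annotating anything.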